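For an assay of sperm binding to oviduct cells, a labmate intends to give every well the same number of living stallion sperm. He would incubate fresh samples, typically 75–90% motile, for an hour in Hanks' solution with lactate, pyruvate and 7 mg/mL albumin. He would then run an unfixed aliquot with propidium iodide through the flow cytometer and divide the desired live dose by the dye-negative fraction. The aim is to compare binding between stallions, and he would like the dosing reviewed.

The fraction he plans to use arises when the cytometer records passing particles, the analysis retains single cells, and those excluding dye are called alive. For highly motile stallion sperm in this medium, the result is roughly 20–30 percentage points lower than total motility. Preferential clumping of live sperm, which would remove them from the single-cell count, is the likely but unproven explanation.

Dividing by too small a fraction overdoses the wells. If a sample with 80% swimmers read as 55% viable, he would add nearly one and a half times the intended living dose, or more. Unequal dosing could then pass for a difference in binding.

He should measure motility and viability together on a vigorous sample and inspect it for clumps. If viability is clearly lower, he should prepare the counting aliquot this way.

1. Dissolve one vial of LIVE/DEAD fixable red dye in 50 µL of DMSO. Add 1 µL to one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) with calcium and magnesium. Incubate for 30 minutes at room temperature, protected from light.
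2. Fix with 2% paraformaldehyde. Wash by centrifugation in DPBS lacking calcium and magnesium and containing 2 mg/mL bovine serum albumin.
3. Resuspend for 10 minutes in 200 µL of 1% Triton X, then wash.
4. Take up the pellet in 133 µL of Accumax dissociation solution. The lectin FITC-PSA can be added here to label the acrosome, the sperm's enzyme-containing cap, using 10 µL of a titrated stock for 10 minutes. Dosing does not require it.
5. Add another 200 µL of Accumax and acquire. Score sperm with dim red fluorescence as membrane-intact.

The deficit then falls to a few points or less. A remaining gap calls for examining the stain, instrument settings and motility count. He should allow for the processing time and dose from the unfixed suspension using the fraction obtained from the dispersed aliquot.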